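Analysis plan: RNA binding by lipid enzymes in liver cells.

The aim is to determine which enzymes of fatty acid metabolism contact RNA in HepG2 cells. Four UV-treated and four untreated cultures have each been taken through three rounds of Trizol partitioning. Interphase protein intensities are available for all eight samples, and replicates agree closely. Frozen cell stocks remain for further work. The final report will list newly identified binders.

Existing hits will be reported only as UV-enriched candidates. Irradiation also brings more uncrosslinked protein into the interphase, so individually extracted controls understate background in every replicate.

We will grow SILAC-labeled cultures, irradiate one population, and combine it equally with the other before adding Trizol, giving both the same carryover. Each enzyme's bound-to-free ratio will be (irradiated − control)/(2 × control).

Abundant candidates scoring at least 1 will be immunoblotted in equal, protease-free aliquots with and without RNase. Only those whose normal-mass band strengthens will be listed as binders. The rest remain unproven.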